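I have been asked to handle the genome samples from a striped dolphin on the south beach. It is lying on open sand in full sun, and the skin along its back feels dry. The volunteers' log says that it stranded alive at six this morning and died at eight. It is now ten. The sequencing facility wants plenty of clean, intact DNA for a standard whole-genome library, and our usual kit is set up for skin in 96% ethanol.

Dry skin makes me stop and consider how long this animal has been exposed. In a mummified carcass, skin can give abundant but badly fragmented DNA, probably because of prolonged weathering. For such an animal I would freeze deep muscle at −20 °C without ethanol and take extra to cover the poor yield.

This dolphin died two hours ago, though. That makes it just dead or fresh, stage 1 or 2 out of 5, and a surface that dried this morning has had no prolonged weathering. Skin should give me the most DNA and the cleanest, with good fragment length, so I will use the kit as it is.

I will put skin into 96% ethanol, record the stage and time, and digest it overnight. If the necropsy team opens the body, I will bank some muscle as routine. Tissue performance is not consistent between laboratories, and concentration cannot tell me fragment size, so I will run my normal gel. If integrity, amount, and purity each meet the facility's requirements, I will send the skin extract.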